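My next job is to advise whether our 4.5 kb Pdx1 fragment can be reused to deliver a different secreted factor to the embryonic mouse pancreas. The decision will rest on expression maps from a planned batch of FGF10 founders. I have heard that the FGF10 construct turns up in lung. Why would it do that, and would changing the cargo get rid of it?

Normal lung buds stain faintly and briefly for PDX1. The likely explanation is that the promoter is active in those early progenitors and FGF10 maintains them, keeping the transgene on. In that case another cargo might let expression fade. But the fragment could instead lack repressor elements and run in lung whatever it carries. Co-staining for FGF10 and PDX1 won't settle the matter, since overlap cannot separate maintained from newly induced expression.

The mapping is the same either way. I expect malformed lungs in about half the FGF10 founders, sometimes in one lobe alone, and deaths around birth. I'll take at least five at E18.5 and compare every lobe with nontransgenic littermates, using transgene-specific RT-PCR and in situ hybridization at several levels.

Those maps cannot clear a different cargo. It needs its own RT-PCR survey, early and late, of each lung lobe and each subdivision of related organs from several founders, with littermate and no-RT controls. Even negatives would leave exposure to secreted protein possible. I'll recommend reusing the fragment only with that survey included.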